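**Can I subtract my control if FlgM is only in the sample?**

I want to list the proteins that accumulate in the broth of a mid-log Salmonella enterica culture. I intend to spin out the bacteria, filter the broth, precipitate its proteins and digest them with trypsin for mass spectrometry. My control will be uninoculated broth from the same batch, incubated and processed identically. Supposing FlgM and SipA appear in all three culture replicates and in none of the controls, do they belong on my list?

Most people would begin by removing whatever the broth alone contributes, and that is correct here. Search both sets of spectra against Salmonella proteins, the broth's source proteins and common contaminants, using a 1% false discovery rate. Discard background matches and retain bacterial proteins identified reproducibly in the cultures.

You may have seen a warning about FlgM being missing from controls. It concerns live Salmonella enterica briefly exposed to trypsin to clip off surface proteins. With that treatment, FlgM and Sip proteins are found in some strains only in the trypsin sample, although the untreated cells' supernatant is digested too. Why remains an open question, and the difference cannot be taken as proof of surface location.

Your enzyme arrives after the bacteria have gone, so it cannot influence what they release. Your control never contained bacteria either, so it has no FlgM to lose and should come out negative. Subtract the broth background, and put FlgM and SipA on your list of proteins in the culture supernatant.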